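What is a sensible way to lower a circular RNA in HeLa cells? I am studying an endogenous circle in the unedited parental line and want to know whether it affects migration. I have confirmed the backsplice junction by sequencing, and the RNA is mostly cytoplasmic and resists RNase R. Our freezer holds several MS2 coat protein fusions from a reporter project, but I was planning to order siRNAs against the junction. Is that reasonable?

Yes, order the siRNAs. The choice among those fusions matters when a circle carries MS2 hairpins that hold a protein on it. In that setting, people can lose a lot of repression by dismissing CNOT7 and DCP1A because circles have no tail or cap. Both can strongly reduce protein output when tethered.

Your circle is endogenous and your line is unedited, so it has no MS2 hairpins for the coat protein to bind. Strong tethered activity does not show that either protein regulates natural circles on its own.

Design two siRNAs that span the backsplice junction in slightly different positions, with neither matching a long stretch of the linear transcript. Transfect them separately alongside a non-targeting control. At about 48 hours, measure the circle by junction-spanning RT-qPCR, and measure the host mRNA with primers outside the circularized exons. Normalize both to a stable reference transcript. If the circle falls while the host mRNA holds steady, run the migration assay and look for agreement between the two siRNAs.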